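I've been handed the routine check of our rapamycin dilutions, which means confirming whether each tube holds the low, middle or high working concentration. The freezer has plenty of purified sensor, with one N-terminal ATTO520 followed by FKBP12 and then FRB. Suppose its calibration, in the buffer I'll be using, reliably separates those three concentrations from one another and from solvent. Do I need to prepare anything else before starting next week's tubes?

The domain order makes me pause. In purified rapamycin sensors of this kind, a single N-terminal dye gives a larger fold change with FRB first than with FKBP12 first. Adding a second dye in the linker lowers the response, even though double labelling can help antibody sensors. If I were building from scratch, or struggling to tell neighbouring concentrations apart, I'd use one N-terminal ATTO520, FRB first and an unlabelled linker, and expect about 1.5-fold brightening from that version.

But my job is to assign each tube to one of three levels, and the calibration already separates them reliably. A larger fold change would put every tube in the same category. Rebuilding would cost a template, a purification and a fresh calibration without altering an answer.

So I'll run the usual standards and solvent controls beside the samples, at the calibrated sensor concentration and in the same buffer. I'll divide each reading by the solvent reading and assign the level from the standards. I'm keeping the FKBP12-first stock and starting on Monday.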